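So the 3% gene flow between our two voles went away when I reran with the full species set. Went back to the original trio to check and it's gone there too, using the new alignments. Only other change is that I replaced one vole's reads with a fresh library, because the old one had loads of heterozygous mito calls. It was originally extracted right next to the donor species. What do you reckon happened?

The old library was most likely contaminated with the donor species, and the 3% was never gene flow. Mitochondrial calls should be essentially haploid, the samples were extracted side by side, and losing the signal in the original trio rules out the extra species as the direct explanation. Nuclear copies of mitochondrial DNA can also give mixed calls, but should turn up in both libraries.

The alignments changed too, so I would confirm it this way.

1. Check whether the minor mitochondrial alleles in the old reads match the donor, especially the individual extracted alongside. They should be absent from the fresh library.

2. Look at nuclear sites fixed between the species. Contamination gives a low fraction of donor reads throughout the genome, whereas introgression gives tracts at around 50% or 100%.

3. Run the old and fresh reads through the same current pipeline on the trio. If the signal follows the old library, you have your answer. If neither shows it, compare the old and new filtering and alignment settings.

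If contamination is confirmed, retire the old library, redo anything that used it and report no detectable gene flow. Screen the rest of that extraction batch too, including the donor. If the fresh library came from the same extract and is clean, look at library preparation or index hopping instead.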